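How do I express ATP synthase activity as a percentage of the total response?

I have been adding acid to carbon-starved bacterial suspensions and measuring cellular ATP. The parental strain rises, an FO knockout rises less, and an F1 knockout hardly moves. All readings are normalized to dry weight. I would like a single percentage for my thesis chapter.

Test every starved strain with glucose before choosing which curve to subtract. Prepare fresh batches under matched conditions, and run a 5 mM glucose pulse beside the acid and a mock. Glucose supports substrate-level phosphorylation, so it reveals whether each strain can still make ATP without the synthase.

The F1 knockout looks like the perfect zero and would give you nearly 100 percent. However, its silence may reflect a general failure of ATP production. Your FO knockout could be the healthier control, even though it responds to acid.

At a common time point, find each treatment's ATP gain per dry weight and deduct the mock's gain to get R. Disqualify a knockout if its glucose R is much lower than the parent's. For a knockout that passes, use the acid values:

Percentage requiring intact synthase = 100 × [R(parent) − R(knockout)] / R(parent).

Label this provisional, and show the absolute amounts too. Why ATP can rise without FO is unresolved, so assign that portion no mechanism. Should both knockouts fail on glucose, your data cannot support a percentage.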